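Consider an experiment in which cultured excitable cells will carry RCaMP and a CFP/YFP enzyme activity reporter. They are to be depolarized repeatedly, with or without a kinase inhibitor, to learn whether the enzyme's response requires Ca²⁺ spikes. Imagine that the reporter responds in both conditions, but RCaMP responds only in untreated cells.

**Does this show that spiking stopped?** No. In KCl-pulsed MIN6 cells, H89 abolishes RCaMP responses although spikes continue.

**What should be imaged next?** Image high-affinity YC-Nano50 with RCaMP, using identical stimulation with and without inhibitor. Use parallel cells lacking the reporter, which shares YC-Nano50's fluorophores, and verify that both indicators respond when untreated.

**How is the answer read?** Count reversible, pulse-locked YC-Nano50 rises larger than buffer-only responses. If they survive treatment, conclude that spikes persist in parallel cells. If neither indicator responds and resting YC-Nano50 is unsaturated, report no detectable spikes.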